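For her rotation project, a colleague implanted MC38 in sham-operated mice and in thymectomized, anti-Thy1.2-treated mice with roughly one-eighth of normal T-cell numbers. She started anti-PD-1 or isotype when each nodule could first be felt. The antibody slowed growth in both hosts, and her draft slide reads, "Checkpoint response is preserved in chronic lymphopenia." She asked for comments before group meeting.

That headline would turn success against an easy target into a claim about tumors generally. A small pool of working T cells can control tiny, immunogenic tumors under blockade yet fail when more is demanded.

She should next try anti-PD-1 alone in both hosts across starting sizes, including 100–200 mm³. Responses at that size vary between laboratories, and she may need nothing more.

If larger tumors resist even in shams, she should randomize mice bearing 100–150 mm³ thigh tumors to antibody or isotype. All four arms receive 12 Gy locally and 4 mg/kg intraperitoneal cisplatin on day 0, then their assigned antibody at 10 mg/kg intraperitoneally on days 2, 5 and 8. This can restore benefit in shams while severely lymphopenic mice gain none, probably because T-cell expansion becomes limiting. The appropriate test is the host × treatment × time interaction on log volume in a mixed model.

The evidence is narrow, so she must confirm in a pilot that her shams benefit. For now, her slide should specify just-palpable tumors.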